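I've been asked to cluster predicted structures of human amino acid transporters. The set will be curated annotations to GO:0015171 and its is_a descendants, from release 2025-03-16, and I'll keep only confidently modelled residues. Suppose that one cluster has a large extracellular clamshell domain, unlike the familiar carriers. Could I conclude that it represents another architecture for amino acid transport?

Badly predicted regions could create a spurious cluster, but the confidence filter removes that worry.

What I haven't verified is the function, which these proteins acquire through a hierarchy. Curators vouch for an item's immediate category, and that evidence doesn't extend to the links above it. A misfiled category brings its relatives in together, and they look like a coherent discovery.

My clamshell cluster would very likely be ionotropic glutamate receptors, and I'd be mistaking a ligand-binding domain for transport machinery.

GO's is_a links can be wrong, and this release files glutamate-gated ion channels, GO:0004970, under amino acid transporters, although glutamate only opens them. So I'll first read every contributing term, asking whether the amino acid crosses the membrane. I'll subtract GO:0004970 and its descendants, and collect proteins by direct annotation to the remaining terms. Then I'll tabulate families, check that the receptors are gone and known carriers remain, and interpret only the clusters from that set.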